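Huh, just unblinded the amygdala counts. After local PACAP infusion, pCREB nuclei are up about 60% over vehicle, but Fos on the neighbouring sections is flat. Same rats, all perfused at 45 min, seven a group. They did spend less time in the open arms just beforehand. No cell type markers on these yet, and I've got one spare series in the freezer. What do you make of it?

It looks as though PACAP worked. Its PAC1 receptor couples strongly to cAMP and PKA, so increased pCREB fits, as does the open arm avoidance, provided locomotion was unchanged. I see three likely reasons for the flat Fos.

1. You sampled early. CREB is phosphorylated within minutes, whereas Fos protein usually peaks at 90 to 120 minutes.
2. The infusion and maze raised Fos in both groups, masking a difference. High vehicle counts would point this way, and home cage controls would settle it.
3. Only some cells responded with Fos. pCREB alone doesn't guarantee Fos induction, and local inhibition can let one population rise while another falls.

Before touching the spare series, recount your images by subdivision, separating lateral and capsular central, medial central and basolateral amygdala. Check cannula placements and whether pCREB falls off with distance from the tip. A stress-responsive area such as the paraventricular thalamus can confirm that the Fos stain worked.

If you targeted the central amygdala, I'd spend the series on pCREB, Fos and PKC delta together, piloting the antibodies on other tissue first. Somatostatin is the obvious counterpart, but its cell bodies often stain poorly.

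For the next cohort, skip the maze and perfuse at 90 minutes, or use Fos in situ hybridisation at 30. If that's flat too, report increased CREB signalling without inferring increased firing.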